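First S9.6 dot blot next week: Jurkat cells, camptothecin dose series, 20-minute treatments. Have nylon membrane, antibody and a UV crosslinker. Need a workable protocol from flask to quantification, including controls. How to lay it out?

I'd run DMSO and 0.1, 1 and 10 µM camptothecin in biological triplicate, adding a 5-minute point because induction can fade quickly.

- Treat 5 million cells per condition, wash, and allow 15 minutes in warm drug-free medium so Top1 reseals nicks that probably destabilise hybrids during extraction. The benefit is uncertain for dot blots, so also lyse a DMSO and 10 µM pair immediately.
- Pellet cold and lyse in SDS/proteinase K overnight at 37 °C.
- Phenol extract, precipitate and restriction digest. Use RNase III, since S9.6 also binds double-stranded RNA.
- Incubate halves with and without RNase H, then repurify and quantify.
- Spot 500, 250 and 125 ng undenatured, with doses in rows and RNase H partners alongside. Crosslink at 120 mJ/cm².
- Block in 5% milk, probe overnight at 4 °C with 1:1,000 S9.6, then use anti-mouse HRP and ECL.

Quantify unsaturated exposures, normalise to a duplicate membrane probed for dsDNA, and plot RNase H-sensitive signal relative to DMSO.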